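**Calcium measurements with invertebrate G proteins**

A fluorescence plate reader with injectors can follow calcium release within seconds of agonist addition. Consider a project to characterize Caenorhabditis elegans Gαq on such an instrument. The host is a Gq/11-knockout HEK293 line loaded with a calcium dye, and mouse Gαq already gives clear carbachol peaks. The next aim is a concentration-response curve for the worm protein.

Cotransfect the worm Gαq with both the chaperone RIC-8A and the M3 receptor in the first experiment. Copying the mouse conditions can leave a nematode Gαq silent, and so can either addition alone, possibly because folding and receptor coupling both limit signaling. Testing the additions separately could therefore eliminate two things that work together. Evidence for this joint requirement is thin, and laboratories differ. Check it by running neither, each and both, with matched controls lacking Gαq, and accept only dose-dependent responses above control in three independent transfections.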